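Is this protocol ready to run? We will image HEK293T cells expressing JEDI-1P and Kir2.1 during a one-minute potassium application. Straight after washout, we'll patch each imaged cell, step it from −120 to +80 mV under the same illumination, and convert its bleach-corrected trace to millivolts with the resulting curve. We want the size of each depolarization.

Best answer: You have a voltage-setting protein alongside a voltage reporter, and such a partner can alter the reporter's scale. That produces false readings when the scale is measured with one amount of partner and applied with another.

Kir2.1 does shrink ASAP-type responses and shift their midpoints positive, probably by contact, since suppression occurs without conduction. JEDI-1P loses roughly 15–30%, and the effect depends on channel expression, so a curve borrowed from other cells could mislead.

Your curve, however, comes from the very cell you imaged, minutes later. The sensor and channel level are the same, so whatever Kir2.1 does to the recording is already in the calibration. Run the protocol as written, fitting each cell and converting its trace with that fit.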